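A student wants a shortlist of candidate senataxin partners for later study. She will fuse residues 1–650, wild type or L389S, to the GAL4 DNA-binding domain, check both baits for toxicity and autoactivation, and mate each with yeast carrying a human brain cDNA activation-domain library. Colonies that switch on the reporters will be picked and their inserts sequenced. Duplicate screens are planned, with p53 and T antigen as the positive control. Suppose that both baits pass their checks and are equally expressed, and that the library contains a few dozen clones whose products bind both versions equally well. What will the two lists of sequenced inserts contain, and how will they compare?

Let's follow what gets a clone onto a list. It must meet the bait in a diploid, activate the reporters and be picked.

First, can it activate them without binding senataxin? Yes, some preys bind the GAL4 domain or reporter promoters, others are sticky, and occasional yeast mutants grow regardless. Our bait checks and positive control exclude none of these. If we screen several million diploids, a rough background of one in a hundred thousand gives us dozens of colonies, comparable to our real binders. Multiple reporters reduce that, but prey-dependent artefacts can pass them all and recur in duplicate screens.

Second, will we recover every real binder? A brain library typically holds millions of independent clones, unevenly represented. If a rare clone gets one effective chance on average across the duplicates, we recover it about 63% of the time per bait. It then appears on both lists about 40% of the time and on just one about 47%. We would need roughly fivefold effective coverage of even the rare clones for those differences to vanish, and routine mating doesn't assure that.

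So we should expect two partly overlapping lists, each mixing real binders with false positives. Abundant, strong binders will tend to be shared, while rarer ones and sporadic background will look specific to one bait despite there being no true preference. The combined list is a usable starting shortlist, but we should rescue each prey plasmid, check its reading frame and retest it against both baits, empty vector and an unrelated bait before claiming partnership or specificity.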